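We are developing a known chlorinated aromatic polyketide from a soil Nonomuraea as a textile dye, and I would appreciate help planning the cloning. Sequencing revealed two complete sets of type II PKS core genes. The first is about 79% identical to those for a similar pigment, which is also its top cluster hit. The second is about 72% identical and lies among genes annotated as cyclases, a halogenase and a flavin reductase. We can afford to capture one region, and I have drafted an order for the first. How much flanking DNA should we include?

Settle which region to capture before choosing its ends. Your dye needs chlorination, and the likely enzyme sits beside the second PKS. Moderate core similarity largely reflects common ancestry, so the true source may trail on every core gene and show no hit to a similar pigment.

Search the full genome by tblastn with characterized aromatic halogenases and enzymes for any other distinctive features of the dye. If the convincing, full-length hits gather only at the second locus, treat it as the source of the complete dye, skeleton included. A scheme in which the first locus makes a precursor for the second needs evidence of its own. Equivalent tailoring genes at both would leave the choice open.

Labs have had uneven results with this clue, so verify it before spending. Measure transcripts from both loci in colored and uncolored cultures, then disrupt and complement the ketosynthase that follows color. Capture that entire cluster, including tailoring genes and regulators. Test it with and without a SARP activator, because a colorless host may only mean silent genes.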